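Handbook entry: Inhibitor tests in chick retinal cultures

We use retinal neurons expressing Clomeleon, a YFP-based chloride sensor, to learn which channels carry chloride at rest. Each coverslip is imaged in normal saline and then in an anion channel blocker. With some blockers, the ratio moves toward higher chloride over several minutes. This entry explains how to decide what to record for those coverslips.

1. Withhold the label "pH artifact." Acid quenches YFP, but a blocker can also depolarize neurons, drawing chloride through unblocked routes.
2. Repeat in about 8 mM external chloride, substituting gluconate, to remove the inward drive. A vanishing rise supports influx, while a persisting one suggests pH or optical interference.
3. Apply the blocker under current clamp, because depolarizing by 10 mV lifts equilibrium chloride by about half. Influx requires a voltage positive to the chloride reversal potential.
4. Confirm with a pH indicator, since replacing chloride can itself change pH.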